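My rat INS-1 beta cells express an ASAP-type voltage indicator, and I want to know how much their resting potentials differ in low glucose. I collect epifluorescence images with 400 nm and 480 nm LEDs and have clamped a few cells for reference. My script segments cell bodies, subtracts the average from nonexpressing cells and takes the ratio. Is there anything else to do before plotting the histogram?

Change the segmentation first. Indicator inside acidic compartments may escape notice at 480 nm while adding voltage-independent light at 400 nm. That would broaden your histogram and push it toward depolarization. Nonexpressing cells only account for autofluorescence.

Keep just the membrane outline seen at 480 nm, reject pieces contacting 400 nm puncta, and calculate (mean F480 − background480)/(mean F400 − background400) over those pixels in both channels. Reanalyze your clamped references that way too.

This is known only qualitatively, from rEstus in HEK293T, so compare your beta cells' interiors at both wavelengths.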